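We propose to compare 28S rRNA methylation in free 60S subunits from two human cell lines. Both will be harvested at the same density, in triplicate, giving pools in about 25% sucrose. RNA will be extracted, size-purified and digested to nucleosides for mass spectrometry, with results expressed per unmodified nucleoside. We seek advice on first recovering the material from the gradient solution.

Growth state might confound such a comparison, but the matched harvests address that. I also paused over taking isolated subunits out of the medium they were purified in. A delicate assembly deprived of a protective solute can unfold or clump, perhaps on contact with surfaces. In cryo-EM, free 60S subunits stripped of sucrose can thus lose peripheral density, which is then mistaken for natural flexibility.

That error requires a measurement that depends on shape. Yours ends with single nucleosides, whose methyl groups are covalently attached whether or not the particle stayed folded. Precipitate each whole pool with salt and ethanol as usual, wash the pellet in 70% ethanol, and extract the RNA.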